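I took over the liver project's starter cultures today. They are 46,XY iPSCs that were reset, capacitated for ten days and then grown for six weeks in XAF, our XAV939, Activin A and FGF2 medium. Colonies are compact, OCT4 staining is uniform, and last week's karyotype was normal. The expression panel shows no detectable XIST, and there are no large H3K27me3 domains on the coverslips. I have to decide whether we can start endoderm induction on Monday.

XIST signal and a large H3K27me3 domain appear together when a cell shuts down one of two X chromosomes. The RNA coats that chromosome and recruits the machinery that deposits the histone mark. Whether their absence matters therefore depends on whether there was a chromosome to silence.

With a reset female line, six weeks in XAF followed by these results would worry me. Her newly inactivated X could have eroded despite the continued Wnt inhibition. I would return to the post-capacitation bank, expand in E8 and follow both markers in individual nuclei.

But this line is 46,XY. Its only X is supposed to stay active, so both negative results are what I should expect. There is no inactive X for a change of medium to preserve, and XACT imaging would settle nothing further.

I will keep the cultures in XAF, finish the routine identity and mycoplasma checks, and plate for induction. The batch record will still mention resetting, since that erases most imprints in either sex. Monday's start can stand.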